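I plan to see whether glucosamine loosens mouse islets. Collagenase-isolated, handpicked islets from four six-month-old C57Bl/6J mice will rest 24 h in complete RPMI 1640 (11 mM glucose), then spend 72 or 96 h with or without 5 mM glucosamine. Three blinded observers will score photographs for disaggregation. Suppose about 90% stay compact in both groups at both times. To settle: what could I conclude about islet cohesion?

I could conclude that 5 mM glucosamine causes no visible loss of islet cohesion over 72 or 96 h under these culture conditions.

About 90% of islets stay compact with or without treatment, so the remaining 10% represents background from isolation and culture. Both groups share the collagenase exposure, recovery period and medium, and blinding protects the scoring from my expectations. The controls are also compact enough to leave plenty of room for loosening to show.

Could glucosamine toxicity confuse this reading? Several days at 5 mM can stress beta cells, and dying islets can fray in a way that resembles lost adhesion. That would matter if treated islets fell apart more often than controls. Here there is no excess disaggregation to explain, and cell death would tend to add to it, so the conclusion holds.

I will report the percentage compact for each mouse at each time, with the treated-minus-control difference and its confidence interval, using the four mice as replicates. The result is that glucosamine-treated islets held together about as well as untreated ones through 96 h.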